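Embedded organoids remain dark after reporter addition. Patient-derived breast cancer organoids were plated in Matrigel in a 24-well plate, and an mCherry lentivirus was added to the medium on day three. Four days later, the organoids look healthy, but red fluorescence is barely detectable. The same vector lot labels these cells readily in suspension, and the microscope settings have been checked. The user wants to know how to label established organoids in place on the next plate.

Dark wells like these arise when active vector cannot reach the cells. An organoid turns red only after particles travel from the medium through the matrix, and set Matrigel permits almost no transduction by that route. Successful suspension labeling argues against a bad stock or resistant cells.

The remedy is to cast the next plate in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. Expect most organoids, up to about nine in ten, to become positive. Do not dismiss the mixture because it contains Matrigel or because published pore sizes for bulk alginate look too small. Neither predicts delivery through it, although the reason for its accessibility is unsettled.

1. To make the particles, add acetic acid dropwise at 1:500 to 0.5 wt% alginate containing 0.1 wt% calcium carbonate. Stir at 1,000 rpm overnight.
2. Blend for one minute, pass through a 100 µm strainer, and spin for 20 minutes at 20,000g.
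3. Exchange the medium overnight twice to neutralize and equilibrate the particles, and spin them down again.
4. At 4 °C, mix one part packed slurry with one part Matrigel. Place organoids consistently near the surface, where they grow better, and allow 5–10 minutes at 37 °C for setting.
5. Pilot several doses and exposure times with vector in the medium. Include pure Matrigel, suspension-transduced and vector-free wells.
6. A few days later, count red organoids and the share of red cells in each at different depths.
7. Size the repeat as wells = labeled organoids needed ÷ (imageable organoids per well × positive fraction).

If the mixture stays dark while the suspension control works, revisit dose, depth and particle preparation. Extra alginate is no remedy, since it changes matrix mechanics and can distort growth.

Support comes from just one organoid type and one reporter, so confirm the yield with your line and vector. If every cell must be red, use suspension transduction and selection before plating.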